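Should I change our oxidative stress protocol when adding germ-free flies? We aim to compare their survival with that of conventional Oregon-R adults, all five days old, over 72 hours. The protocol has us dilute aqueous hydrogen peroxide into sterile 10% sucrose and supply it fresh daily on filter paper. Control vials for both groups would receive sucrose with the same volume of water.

Your vehicle can stay as it is. You would need to redesign if you delivered the compound in 2.5% DMSO, since that solvent level in sucrose causes deaths among young germ-free Oregon-R adults despite being tolerated by conventional ones. Your peroxide comes in water, so the sucrose vials already serve as the vehicle control and there is no DMSO to reduce. Use identical solutions for both groups, handle the germ-free vials aseptically, and compare each group's peroxide survival with its own sucrose control as planned.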